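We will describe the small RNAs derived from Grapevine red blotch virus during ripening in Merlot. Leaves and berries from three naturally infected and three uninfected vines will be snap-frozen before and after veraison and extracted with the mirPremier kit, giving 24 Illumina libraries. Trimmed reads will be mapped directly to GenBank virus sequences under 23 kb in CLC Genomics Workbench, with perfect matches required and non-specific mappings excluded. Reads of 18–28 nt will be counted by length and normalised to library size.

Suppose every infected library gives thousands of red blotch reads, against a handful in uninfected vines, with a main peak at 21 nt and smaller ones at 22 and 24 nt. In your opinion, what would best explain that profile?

The profile is best explained by the vine's antiviral RNA silencing. Dicer-like enzymes cut viral double-stranded RNA to characteristic lengths, with DCL4 typically giving 21 nt, DCL2 22 nt and DCL3 24 nt. The dominant 21 nt class points to post-transcriptional silencing, while the 24 nt class fits a nuclear DNA virus that may also be targeted for methylation.

Since grapevine reads were not removed first, could host RNAs be matching the virus by chance? They would then appear in uninfected Merlot too, yet those libraries give only a handful. Infection would have to induce abundant host RNAs that happen to match perfectly, which is implausible. These are virus-derived small interfering RNAs.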